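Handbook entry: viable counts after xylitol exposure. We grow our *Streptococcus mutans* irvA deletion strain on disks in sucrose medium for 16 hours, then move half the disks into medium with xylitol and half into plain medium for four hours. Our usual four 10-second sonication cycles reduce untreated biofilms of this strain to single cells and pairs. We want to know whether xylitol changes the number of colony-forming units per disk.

Use the usual four cycles for both groups and compare the counts directly.

1. Record the genotype with the samples. In strains with an intact stress pathway, xylitol can toughen an established biofilm within hours, apparently by inducing the glucan-binding lectin GbpC. Clumps then survive sonication, so the routine has to be set on treated samples. That response to xylitol requires irvA, which this strain lacks, so the existing routine applies.
2. Rinse each disk and place it in the same volume of cold buffered saline. Rinsing removes loose cells and leftover medium.
3. Sonicate every disk for four cycles, keeping the tubes ice-cold. Extra cycles would add heat and handling without any expected benefit.
4. Dilute serially and plate promptly, alternating between groups so that waiting time affects them equally.
5. Calculate colony-forming units per disk as colonies × dilution factor × suspension volume ÷ plated volume.
6. Compare log counts across independent cultures. Report the difference and its confidence interval as the effect of xylitol on recoverable viable cells in this strain.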